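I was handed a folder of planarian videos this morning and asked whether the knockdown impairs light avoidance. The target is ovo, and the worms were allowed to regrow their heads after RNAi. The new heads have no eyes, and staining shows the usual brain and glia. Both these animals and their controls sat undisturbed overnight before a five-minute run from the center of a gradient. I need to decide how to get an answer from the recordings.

Would resting conceal anything here? It can when glia are depleted and the eyes and neurons remain, because those worms may stumble only after some 20 minutes of shaking under a lamp. But mine have their glia and lack eyes, so any resulting loss of vision is there from the first second. The rested runs will do. I will score positions each minute, keep the worms that never reach the dark, and compare knockdowns with controls, allowing for batches and repeated readings. I will also check speed to rule out poor crawling.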